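A gelatin-based gel printed into a bath of tiny particles can be over ten times softer than the same ink cast in a mould. Trapped particles probably melt out and leave pores, so estimates from castings overstate the stiffness of prints.

In adult rat sensory cortex, slow brain waves flip polarity at a fairly shallow depth. In two-week-old pups, deep currents dominate and the flip lies much lower, so adult landmarks misplace electrodes. Each estimate fails by assuming that the familiar case's makeup carries over.

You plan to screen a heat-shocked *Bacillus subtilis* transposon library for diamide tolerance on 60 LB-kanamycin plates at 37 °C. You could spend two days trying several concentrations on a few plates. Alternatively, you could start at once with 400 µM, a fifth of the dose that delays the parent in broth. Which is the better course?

Match the parts before deciding.

| Reference | Target | What differs |
|---|---|---|
| Casting | Print | Probably porosity |
| Adult | Pup | Dominant currents |
| Broth culture | Cell on agar | Probably shared removal of diamide |

The mechanisms are unrelated, but the pattern warns that broth may overstate what a single cell can withstand. Even the cautious-looking 400 µM can leave all 60 plates empty at 40 hours.

Take the two days. Diamide stops colonies at doses far below those that only postpone growth in liquid, with about 200 µM selective on agar against 2 mM in broth. There is little room for guessing, since 100 µM already lets poorly tolerant satellites through. Pour fresh plates at 0, 50, 100, 200, 300 and 400 µM, match the screen's pretreatment, antibiotic and inoculum, and adopt the dose that keeps colonies discrete through 40 hours.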